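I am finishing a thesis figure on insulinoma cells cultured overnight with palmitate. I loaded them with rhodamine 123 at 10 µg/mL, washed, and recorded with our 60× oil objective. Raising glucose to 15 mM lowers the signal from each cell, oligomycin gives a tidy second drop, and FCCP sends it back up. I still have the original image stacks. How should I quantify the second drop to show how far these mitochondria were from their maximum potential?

First find out whether that drop also occurs in the nucleus. Your cell averages are dominated by mitochondrial light, which quenching supposedly keeps steady. Oligomycin can lower it independently of potential, and a few percent is enough to produce your entire step. Your FCCP response cannot rule this out.

1. Run a spatial high-pass filter on duplicate stacks, preserving mitochondria while removing haze.
2. Collapse each filtered stack into a maximum projection over time. Select patches inside nuclei that no mitochondrion ever crosses.
3. Return to the unfiltered images and calculate F/F₀ for those patches, where F is background-subtracted intensity and F₀ is its baseline mean. This follows cytosolic dye and should rise with FCCP.
4. Show nuclear, filtered mitochondrial, and whole-cell curves together in your figure.

Claim extra hyperpolarization only if the nuclear curve falls too. If it alone stays level, the second drop points to dimming, and potential may already have been near its ceiling. Putting a real response into millivolts will require a separate, calibrated experiment with nonquenching TMRM.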